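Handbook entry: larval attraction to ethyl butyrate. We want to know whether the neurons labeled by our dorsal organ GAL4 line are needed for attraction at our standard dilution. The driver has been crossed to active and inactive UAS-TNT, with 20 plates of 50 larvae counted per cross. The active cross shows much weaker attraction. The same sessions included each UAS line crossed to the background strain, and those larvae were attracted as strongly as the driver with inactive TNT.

1. Look first at the larvae carrying active TNT without a driver. This strain can apparently reduce attraction by itself, even after backcrossing, and a comparison with inactive TNT would then exaggerate the neurons' role. Here these larvae respond normally at the same dose in the same sessions, so that problem is absent.

2. Keep the standard dilution. A search for another concentration is needed only when a control responds poorly, and all three respond well.

3. Calculate (O − S)/(O + S) for each plate, where O and S count larvae in the odor and solvent zones. Use plates as replicates, because larvae on one plate share their conditions.

4. Run the usual two-way ANOVA on driver presence and TNT form. Confirm in post-hoc tests that the silenced larvae fall below both the driver with inactive TNT and active TNT alone, since plates vary by chance.

5. If they do, read the loss as an effect of silencing and report it with a confidence interval. State the dilution, because other doses may recruit other pathways.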